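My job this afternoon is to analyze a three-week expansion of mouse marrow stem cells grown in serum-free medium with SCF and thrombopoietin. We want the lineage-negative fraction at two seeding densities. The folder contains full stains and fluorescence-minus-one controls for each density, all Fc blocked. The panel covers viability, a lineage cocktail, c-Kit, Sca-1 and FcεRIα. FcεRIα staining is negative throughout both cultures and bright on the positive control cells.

Three weeks of marrow culture makes me think about what else might have grown. With IL-3, mast cells can take over by this age. They pick up antibodies nonspecifically, apparently through their granules, and end up just above a fluorescence-minus-one boundary. If I had that population, I would suppress the binding with heparin and draw the gate from a complete panel containing matched isotypes in place of the lineage antibodies.

My medium has no IL-3, though, and the FcεRIα result addresses the question directly. The antibody worked on the control cells and found nothing in either culture. I have no mast cell population to correct for, so the files already contain the controls I need.

I will check compensation and exclude debris, doublets and dead cells. For each density, I will put the lineage boundary at the top of its fluorescence-minus-one distribution and copy it to the full stain. Then I will report the percentage below that line, along with the c-Kit-positive, Sca-1-positive subset, and compare the two densities.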